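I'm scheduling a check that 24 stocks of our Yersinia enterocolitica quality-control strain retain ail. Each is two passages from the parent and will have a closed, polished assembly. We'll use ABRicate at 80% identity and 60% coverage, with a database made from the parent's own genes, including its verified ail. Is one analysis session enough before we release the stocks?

A gene split between contigs is the usual fear, but closed assemblies remove it.

You are also judging absence by likeness to a single reference, which undercounts whenever genuine copies differ too much from it. That is probably why VFDB at these cutoffs can miss all Y. enterocolitica ail while catching other virulence genes and the Y. pseudotuberculosis version, and why its negatives need a same-species control and annotation.

Such a failure requires sequence distance, and you have essentially none. Your reference is the parent's gene, and two passages won't take a retained copy anywhere near 20% divergence. Book the single session, run all 24 together, and release the stocks on those calls.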